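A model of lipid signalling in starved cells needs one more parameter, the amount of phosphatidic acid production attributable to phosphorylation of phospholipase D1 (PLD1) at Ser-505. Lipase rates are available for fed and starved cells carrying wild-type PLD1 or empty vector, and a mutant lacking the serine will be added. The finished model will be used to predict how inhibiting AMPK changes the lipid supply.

Resting activity is background plus the construct's contribution. With vector background V, wild type gives W = V + B. An equally expressed mutant retaining fraction f gives M = V + fB. Hence f = (M − V)/(W − V).

When f is zero, the starvation response vanishes whatever phosphorylation does, so the parameter requires f near one. Alanine at Ser-505 reportedly abolishes basal activity while glutamine preserves it, so use S505Q. Evidence is limited, so measure f yourself. At untested sites, build both and let f decide, regardless of side-chain resemblance.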